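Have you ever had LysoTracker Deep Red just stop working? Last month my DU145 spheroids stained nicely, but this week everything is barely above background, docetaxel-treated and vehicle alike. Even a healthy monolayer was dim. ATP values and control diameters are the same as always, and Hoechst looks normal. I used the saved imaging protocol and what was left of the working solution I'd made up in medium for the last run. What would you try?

The leftover working solution is the likeliest culprit. LysoTracker doesn't keep reliably once diluted in medium, where it can degrade and stick to plastic. A dim monolayer rules out spheroid penetration, and normal ATP and growth suggest healthy cells.

Dilute the DMSO stock freshly to 50 to 75 nM in warm medium and compare it with the old solution on monolayers for 30 minutes. If fresh dye is bright, you have your answer and can return to your usual spheroid staining time.

If both are dim, check these in order:

- The stock may have deteriorated through light, moisture or repeated thawing. Try an unopened or borrowed vial.
- The far-red channel may have a fault, which normal Hoechst and a saved protocol don't exclude. Image far-red beads or a known good Alexa Fluor 647 slide, and have the laser and filters checked if that is dim too.
- The dye may be leaking out before imaging, especially after long washes or in medium that has turned alkaline. Image promptly, live, with CO2 or HEPES buffering.

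From now on, keep single-use stock aliquots dark and dry at −20 °C and dilute on the day. If this week's spheroids are still alive, you can probably restain them, treating vehicle and docetaxel wells together and noting the later time point.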